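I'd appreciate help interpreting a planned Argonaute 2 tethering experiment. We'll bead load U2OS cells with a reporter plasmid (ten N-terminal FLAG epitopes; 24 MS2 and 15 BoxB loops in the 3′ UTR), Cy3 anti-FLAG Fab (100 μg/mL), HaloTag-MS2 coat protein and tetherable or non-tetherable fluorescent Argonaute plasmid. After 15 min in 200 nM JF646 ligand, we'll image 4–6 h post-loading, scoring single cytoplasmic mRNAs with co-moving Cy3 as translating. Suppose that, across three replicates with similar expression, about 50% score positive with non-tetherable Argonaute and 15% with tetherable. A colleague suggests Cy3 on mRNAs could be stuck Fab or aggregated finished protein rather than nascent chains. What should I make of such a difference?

I first ask what stuck Fab or aggregated protein would have to do to produce this gap. Both groups have the same reporter, Fab and coat protein, so background sticking should add similar false positives to each. To explain the result, it would have to mark at least 35% of control mRNAs, travel with them, and then disappear when Argonaute is tethered. That seems unlikely. Chance overlaps don't survive a co-movement test, and finished protein has no evident reason to stay on its mRNA. Nascent chains do, and several ribosomes, each displaying ten N-terminal epitopes, readily explain a bright spot. A shared false-positive floor would actually make the proportional repression look smaller.

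I also wonder whether tethering changes which RNAs get counted. Silenced transcripts may cluster or decay and leave the single-mRNA pool, which would understate repression. Coat-protein-bound decay fragments could work the other way, but they would have to make up about 70% of spots in the tethered group to explain the whole drop. That is a demanding alternative this early, and spot counts and intensities from the same movies would help flag extensive decay.

I would read the difference as tethered Argonaute 2 repressing translation, with a roughly 70% reduction in the fraction of single mRNAs detectably translating. Some negatives may still carry too few ribosomes to see. To answer your colleague directly, add puromycin during imaging. I'd expect co-moving Cy3 to vanish within minutes while the mRNA spots remain, and any residue would measure your background.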